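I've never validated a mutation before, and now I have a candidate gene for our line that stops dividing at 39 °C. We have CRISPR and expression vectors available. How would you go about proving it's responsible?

I'd start with a cDNA rescue because it's quick, then correct the mutation with CRISPR for the real proof.

- Confirm the variant by Sanger sequencing the mutant and parent, checking whether any wild-type allele remains.
- Transfect the mutant at its permissive temperature with wild-type cDNA, mutant cDNA or empty vector. Shift to 39 °C after about 48 hours and stain colonies 10 to 14 days later. Keep duplicate plates at the permissive temperature, include the parent, and repeat three times. Wild-type should rescue and empty vector shouldn't.
- Correct the endogenous mutation using Cas9, a guide cutting within about 10 bases of it, and a single-stranded donor with 40 to 60 base arms. Include a silent change that prevents recutting. Test two or three sequenced clones alongside unedited siblings, isolating them at the permissive temperature so you don't select spontaneous revertants.
- Introduce the mutation into the parent, covering every copy if it's recessive. Recreating the arrest shows that it's sufficient.
- Blot for the protein at both temperatures. Keep the candidate even if it's truncated or absent at both, since heat can create a need for an otherwise dispensable protein. To test that, knock it out in the parent, isolate clones at the permissive temperature, and compare growth there, at 37 °C and at 39 °C. A temperature-sensitive knockout that wild-type cDNA rescues confirms it.

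Overexpressed temperature-sensitive protein often retains some activity, so partial rescue by mutant cDNA doesn't rule your candidate out. Try a weaker promoter. If wild-type cDNA fails, check expression and then go straight to editing, since the mutation could be dominant. If clean correction also fails, revisit your other candidates.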